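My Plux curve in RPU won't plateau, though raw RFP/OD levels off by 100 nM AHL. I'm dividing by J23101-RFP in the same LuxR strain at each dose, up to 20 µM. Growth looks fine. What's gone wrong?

Most likely your denominator is falling, because LuxR with AHL can repress J23101 without affecting growth, especially at micromolar doses. If Plux RFP/OD is flat above 100 nM and the ratio keeps climbing, the J23101 signal must be dropping as AHL rises, assuming both numbers come from the same measurements. Plot the reference RFP/OD alone against dose to confirm this and see where the decline starts.

The fix is to divide every point by one reference value, J23101 in your LuxR strain without AHL, measured in the same run at the same growth phase. Subtract the medium blanks and the autofluorescence of nonfluorescent cells first. You can do this with your existing data, and the curve will plateau where the raw one does. State that normalisation in your methods and keep the dosed reference as a separate control.

The mechanism of this repression is unknown and its size may vary between setups, so other causes could contribute. Activated LuxR may be costing the reference cells some expression capacity, particularly if LuxR is abundant or that strain also carries a Plux promoter. Next is solvent carryover, since 20 µM from a 1 mM stock means 2% solvent. Either would probably touch your Plux strain too, so its plateau could hide a small real rise. The last candidate is plate position, because a dose series running towards an edge can pick up differences in evaporation and in the oxygen that RFP needs to mature.

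One plate will separate these. Run the reference with and without LuxR across the AHL series, alongside PlacIQ-RFP in the LuxR strain. Add a matching series of solvent alone, and scatter the positions. A drop that needs LuxR and AHL but spares PlacIQ points to specific repression. If PlacIQ falls too, suspect burden, and lower LuxR expression if you need those doses. A drop with solvent alone calls for a stronger stock and equal solvent in every well, ideally 0.1% or less. If the drop disappears, blame the layout.

For routine curves, stop at about 1 µM and put most of your points between 0.1 and 100 nM, where the response actually changes. Keep the reference free of AHL even then, since milder repression can occur in this range.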